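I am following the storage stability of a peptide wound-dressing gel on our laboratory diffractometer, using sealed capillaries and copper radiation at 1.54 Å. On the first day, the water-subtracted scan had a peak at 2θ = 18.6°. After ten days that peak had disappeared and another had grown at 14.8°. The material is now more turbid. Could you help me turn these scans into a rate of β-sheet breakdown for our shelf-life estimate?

Hold off on fitting a rate, because the fading peak may be tracking rearrangement. Bragg's law, d = λ/(2 sin θ), puts your early peak at 4.8 Å and the later one at 6.0 Å. Intact β-sheet fibrils can adopt a packing that gives no strand reflection, whichever instrument records it. The later spacing may be the repeat between sheets, although it is tighter than the familiar 8–12 Å.

1. Run a parallel time course in D₂O with trifluoroacetate removed. Keep concentration, acidity and counterion identical for X-ray and infrared samples, and measure both on the same days.
2. Follow the narrow amide I band near 1620 cm⁻¹. If it stays strong as the 18.6° peak fades, the sheets are surviving.
3. Examine fresh and aged gel by cryo-electron microscopy for fibrils and bundling.

If the band and fibrils persist, report a change in sheet packing during storage. If the band disappears, investigate other conformations. Treat the stacking assignment as provisional, since the evidence for it is thin, and test it on aligned fibrils if it matters.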